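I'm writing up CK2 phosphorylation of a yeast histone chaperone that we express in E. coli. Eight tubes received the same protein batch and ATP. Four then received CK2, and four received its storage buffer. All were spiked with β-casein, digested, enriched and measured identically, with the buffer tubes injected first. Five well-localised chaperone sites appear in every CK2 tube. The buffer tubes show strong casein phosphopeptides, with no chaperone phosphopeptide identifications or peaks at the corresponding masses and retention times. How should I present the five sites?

The usual approach is to credit each confidently localised site to the added kinase, and its flaw is that a spectrum cannot reveal where a phosphate came from. That matters when a bacterially produced substrate gives phosphopeptides with ATP alone. Such signals tend to be sporadic, so one empty control offers little reassurance. Experience differs among laboratories, which is why each preparation needs its own check.

Your four buffer tubes are that check. They contained the same substrate and ATP, went through the whole procedure, and showed no signal even at the level of peaks. The casein shows that enrichment and detection worked in those runs. The usual reading is therefore right for your experiment.

Assign all five sites directly to the CK2 preparation. Make a table giving each residue, its localisation score, and its detection in four of four kinase reactions and none of four buffer reactions. Include annotated spectra and the sequence coverage, and describe the sites as phosphorylated in vitro. You can write this up with the data you have.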